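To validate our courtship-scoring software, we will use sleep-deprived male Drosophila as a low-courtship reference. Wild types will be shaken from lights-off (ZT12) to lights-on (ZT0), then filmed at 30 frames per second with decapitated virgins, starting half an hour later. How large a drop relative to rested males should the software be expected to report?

Review: This reference is assumed to be impaired because it has been treated. But impairment can depend on a treatment's length and timing, and a standard that lacks the expected defect makes an accurate instrument look faulty.

Expect little or no drop. Courtship largely survives this particular night of shaking, possibly because dawn arousal compensates, though that is untested. You might reject good software, or tune it to find a difference that isn't there.

Courtship does fall after ZT16-ZT4, and falls severely after sixteen hours. Use ZT12-ZT4 at 15 seconds per minute, film rested males at the same hour, and confirm the contrast by hand. To attribute it to sleep loss, also include ZT20-ZT4 at 30 seconds per minute. That group shares the total shaking and the stopping time, and should court much more.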